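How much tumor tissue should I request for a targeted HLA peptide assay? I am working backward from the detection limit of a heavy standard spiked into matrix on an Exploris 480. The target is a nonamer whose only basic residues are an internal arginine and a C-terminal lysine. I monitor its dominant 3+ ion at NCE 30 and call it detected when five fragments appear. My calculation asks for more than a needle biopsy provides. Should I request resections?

Scaling tissue from the detection limit is the usual approach, but it carries any poor instrument setting straight into your request. Here the suspect is NCE 30. Your charge of three exceeds your Arg, Lys and His count of two, which likely leaves a proton free to drive cleavage, despite the terminal lysine.

Such ions can do best around 15, perhaps ten units below their 2+ form. Don't compromise in the twenties for the sake of five fragments. They can all be strong at the lower energy, while harder collisions break up the long ones.

Infuse the standard and acquire five scans at every even NCE from 4 to 42, in shuffled order. Average them, discard precursor-derived peaks and fragments under three residues, and find where the fifth strongest fragment peaks in absolute intensity. Divide that intensity by its value at 30. A ratio of at least 1.5, with one-sided Welch's p below 0.05, is a clear benefit. Then repeat your matrix dilution series at that energy and calculate the tissue requirement again.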